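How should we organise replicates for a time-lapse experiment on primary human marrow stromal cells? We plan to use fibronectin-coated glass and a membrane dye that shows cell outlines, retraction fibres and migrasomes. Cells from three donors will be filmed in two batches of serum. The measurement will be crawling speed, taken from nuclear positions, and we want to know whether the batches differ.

Best answer: Choosing a surface for one behaviour can mislead when the measured output also has another source. That happens with migrasome counts in these cells, because stationary cells form them by retracting their edges. Poly-L-lysine gives more than fibronectin, probably by securing the fibres better.

The problem needs that second source to feed into your measurement, and here it doesn't. You are measuring crawling itself, and migrasomes around a stationary cell add nothing to its distance travelled. Keep the fibronectin. Split each donor's cells between the two sera, film them in the same session, and compare median speeds within donors, treating each donor as one biological replicate.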